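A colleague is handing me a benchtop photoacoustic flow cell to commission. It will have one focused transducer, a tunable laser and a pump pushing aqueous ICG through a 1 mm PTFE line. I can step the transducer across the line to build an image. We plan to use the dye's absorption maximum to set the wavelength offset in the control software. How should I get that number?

ICG in a narrow PTFE line is what catches my eye. In 0.81 mm PTFE on a TriTom, 26.5 μM ICG shows a ring, bands of more similar height and a spectrum around 20 nm redder than the cuvette's. Anything similar here would get written into our software as a laser error. That figure isn't established for flowing dye or this rig, so I can neither subtract it nor assume zero.

My starting point will be identical lines holding dye, water, nickel sulfate and 99.2 mM copper sulfate, with each absorber at a peak optical density of 1 per centimeter. I'll take cuvette spectra, A(λ), then image across the lines to see whether the dye is more rim-heavy than the salts. Each line's mean after background subtraction gives S(λ), and I'll form P(λ) = S(λ) × A_copper(λ) / S_copper(λ).

Copper has to match, so nickel gets the deciding vote. If it lands on its cuvette curve and ICG misses, I'll enter no offset and drop ICG as our wavelength standard.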